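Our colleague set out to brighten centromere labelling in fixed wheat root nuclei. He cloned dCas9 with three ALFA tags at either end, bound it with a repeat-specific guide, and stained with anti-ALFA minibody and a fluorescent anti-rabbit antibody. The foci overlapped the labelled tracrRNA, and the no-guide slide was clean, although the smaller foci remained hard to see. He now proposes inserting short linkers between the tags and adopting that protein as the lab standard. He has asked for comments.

The controls are sound, but the proposed change will not help, because short linkers produce no measurable brightening. His protein needs more copies. Under minibody and secondary detection, signal roughly tracks tag number between three and twelve, so he should put six at either end and expect about double his current brightness. Extending to twelve at either end would weaken labelling and raise background. Support for this layout is limited to one plant repeat, so he should stain with both proteins at equal concentration before adopting the new one.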